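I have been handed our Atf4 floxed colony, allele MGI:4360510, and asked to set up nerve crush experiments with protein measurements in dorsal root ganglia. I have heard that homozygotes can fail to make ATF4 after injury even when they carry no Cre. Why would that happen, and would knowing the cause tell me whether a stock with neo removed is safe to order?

The failure itself is real. In one colony at least, Cre-negative homozygotes show no detectable ATF4 induction in the ganglia after sciatic crush, while p-c-Jun rises normally, so the neurons do register the injury.

The loxP-flanked neo cassette alters the splice donor at the start of intron 1. That is probably the cause, although the cassette could be doing something else as well. I therefore cannot assume that removing neo repairs the allele. Sequencing the junction would show me the change without telling me how much protein is left.

What I need is a blot. I will take about three Cre-negative homozygotes and three wild-type littermates and compare uninjured ganglia with ganglia collected 24 hours after crush. I need p-c-Jun to confirm the injury and a clear ATF4 band in the wild types. Matching bands would let me go on to confirm loss after Cre, whereas weak or missing ones would send me to knockdown or a validated allele.

Meanwhile, I will treat homozygotes of either stock as deficient and breed true wild-type controls.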